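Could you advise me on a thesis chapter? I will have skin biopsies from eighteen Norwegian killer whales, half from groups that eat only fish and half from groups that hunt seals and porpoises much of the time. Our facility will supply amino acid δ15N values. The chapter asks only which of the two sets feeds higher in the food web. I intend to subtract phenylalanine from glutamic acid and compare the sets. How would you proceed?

Go ahead with glutamic acid minus phenylalanine. In skin from this population, that difference correctly puts frequent mammal-eaters above fish-eaters, and their order is all you need.

Trouble comes when the difference is converted into an absolute trophic position with the usual constants, which leaves these whales roughly two levels too low. The difference also misses whales that take mammals only occasionally. For absolute values you would try the proline equation, 1 + (Pro − Phe − 3.1)/4.5, after checking it against known diets, since it has performed differently in different labs. Your hunters take mammals often and you are reporting a ranking, so neither problem affects you.

Here is the plan.

1. Prepare all the skin identically, and mix both sets across runs with shared standards.
2. Average the replicate injections and calculate Glu − Phe for each whale.
3. Estimate the difference between the group means and its confidence interval, counting each whale once.

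Expect the mammal hunters to have the wider gap, and report the comparison in per mil as a relative index.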